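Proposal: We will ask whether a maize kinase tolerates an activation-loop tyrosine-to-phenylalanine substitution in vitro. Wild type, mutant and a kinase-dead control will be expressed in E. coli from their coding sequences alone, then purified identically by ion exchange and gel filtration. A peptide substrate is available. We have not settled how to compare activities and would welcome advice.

Review: Contaminating host activity is the obvious worry, but the identically purified dead control will measure it. I also considered that a single construct design will represent the enzyme. That can mislead when something attached to a protein alters its contacts and so changes the cost of a mutation. A loop mutant of this kind can appear competent fused to MBP and almost dead fused to GST, with wild type active in both, which is why fusions call for comparison across tags.

That problem requires a fusion partner. These proteins have no added residues at any stage, including folding, so the ordinary comparison is appropriate. Use radiolabelled ATP to measure autophosphorylation and peptide phosphorylation at equal molar enzyme, within the linear range. Subtract the dead control's rate, express the mutant as a fraction of wild type, and repeat with independent preparations of the constructs you propose.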